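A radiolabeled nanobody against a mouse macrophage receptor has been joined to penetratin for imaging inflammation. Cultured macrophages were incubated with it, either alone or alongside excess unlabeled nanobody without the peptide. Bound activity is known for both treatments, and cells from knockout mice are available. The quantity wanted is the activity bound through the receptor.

Bound activity sums receptor binding R, displaceable background D and fixed background N. D appears because peptide-free nanobody can also compete with a penetratin conjugate's nonspecific binding.

With complete competition, wild-type cells fall from R + D + N to N. Their drop, R + D, is therefore no lower bound on R. Knockout cells, treated identically with and without blocker, drop by D. Measure both, giving:

R = wild-type drop − knockout drop.

This estimate lacks experimental validation and assumes equal backgrounds, so check that both blocked values agree.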